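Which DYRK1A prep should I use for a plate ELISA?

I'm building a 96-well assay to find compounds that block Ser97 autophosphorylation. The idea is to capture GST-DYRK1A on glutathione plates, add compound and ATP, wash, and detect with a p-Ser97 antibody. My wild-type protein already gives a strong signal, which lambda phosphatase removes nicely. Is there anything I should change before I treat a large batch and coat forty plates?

Change the protein first. DYRK1A modifies Ser97 while it folds, so your stripped, mature enzyme will stay essentially blank after ATP, whatever the detector.

Make GST-DYRK1A Y319E (or Y319D) with a C-terminal Twin-Strep tag, and induce it from a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C. You need both changes. Chilling keeps starting p-Ser97 low, while the acidic residue stands in for the activation-loop phosphotyrosine that seems to be needed first. Chilled wild type gains nothing, and the corresponding Tyr321 mutants aggregate.

Purify cold, skip the phosphatase, and capture cold too. At 37 °C, give compound 30 minutes, BSA (0.1 mg/ml) another 30, and ATP (100 µM) two hours. Subtract the no-ATP wells from everything, then divide by the corrected vehicle signal.

These conditions are meant for beads, so try one plate with mutant and wild type, with and without ATP. Only the mutant should rise. It is an imperfect model of folding, so retest hits by adding them before cell-free translation of wild type.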